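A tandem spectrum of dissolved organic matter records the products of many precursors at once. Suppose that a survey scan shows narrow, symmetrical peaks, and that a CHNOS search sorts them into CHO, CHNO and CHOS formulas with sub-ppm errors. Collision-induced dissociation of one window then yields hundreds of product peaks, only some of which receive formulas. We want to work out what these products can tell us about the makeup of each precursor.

Begin with how a peak forms. Its width is m/R, or 1 mDa at m/z 400 and resolving power 400,000. Ions much closer than this yield one smooth peak at their weighted mean mass. That mean can fit a unique CHNOS formula even when some contributors contain P, Cl or F.

Fragmentation can separate these contributors, because they shed different neutrals. For singly charged ions, Δm = precursor m/z − product m/z approximates the neutral's mass without assuming any formula. A difference of 20.0062 Da suggests HF, which no CHOS ion can lose. Requiring losses to fit the assigned formula makes that observation impossible.

The order of work follows. Recalibrate, keep unassigned products, and compute all measured differences. Match them to reference losses including the omitted elements, initially within ±0.2 mDa, and count contradictions before filtering. Because unrelated peaks also pair up, compare the counts with decoy losses. Reassign precursors showing a recurring excess with those elements allowed, watching CHOS peaks most closely.

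Direct validation of such hidden ions is lacking, so check candidates through isotopologues or higher resolution.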